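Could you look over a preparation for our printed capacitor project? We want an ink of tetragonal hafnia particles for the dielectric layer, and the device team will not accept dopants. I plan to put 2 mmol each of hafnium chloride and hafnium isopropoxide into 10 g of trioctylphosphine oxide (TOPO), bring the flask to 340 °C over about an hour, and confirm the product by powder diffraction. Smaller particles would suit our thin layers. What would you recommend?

Change when the precursors go in. Your hour of warming will give monoclinic rods, probably because nuclei form and elongate before the flask reaches its set point. The same ingredients give tetragonal dots when the solvent is hot from first contact.

Blend the two dry solids in a glovebox and seal them in a glass transfer vessel. Bring the degassed TOPO, by itself, to 390 °C under argon. Addition at 340 °C also works, but the hotter setting keeps the phase and makes the dots slightly smaller, as you prefer.

Drop in the whole blend with vigorous stirring and an argon counterflow. Work behind a shield and vent into the hood, because the vapors are flammable and corrosive. Try a two-hour hold, adjusting it from aliquots, then cool to about 80 °C and wash with acetone.

Run your diffraction, remembering that cubic hafnia looks very similar, and look for nearly round particles by low-dose electron microscopy. Whether the phase survives film processing is untested, so measure again after stripping ligands and after any anneal.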